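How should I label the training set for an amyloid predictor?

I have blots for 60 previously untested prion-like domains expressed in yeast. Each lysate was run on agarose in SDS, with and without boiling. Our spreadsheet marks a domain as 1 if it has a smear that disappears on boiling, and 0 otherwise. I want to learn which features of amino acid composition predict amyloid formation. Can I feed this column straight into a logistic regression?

Relabel from the blots first, giving a 1 to every domain with a polymer smear in either lane. Some amyloids partly survive boiling, and some enter agarose only after boiling, leaving the unheated lane without a smear. Your column calls both types 0, so the model could learn that the toughest amyloids are soluble.

Reserve 0 for monomer alone in both lanes, and withhold domains with no migrating protein. Check that your heat-sensitive control collapsed, and support unusual positives with thioflavin T staining. Their frequency is unknown, so count how many labels change.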